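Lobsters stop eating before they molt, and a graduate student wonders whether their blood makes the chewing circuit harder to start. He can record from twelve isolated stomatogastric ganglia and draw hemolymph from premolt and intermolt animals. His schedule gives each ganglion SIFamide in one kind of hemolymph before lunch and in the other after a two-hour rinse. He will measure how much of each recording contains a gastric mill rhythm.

**1. Why might the afternoon recordings be weak whichever blood he uses?**

In the crab Cancer borealis, a single dose of G-SIFamide in hemolymph nearly abolishes later gastric mill activation, even after hours of rinsing. If lobsters share this property, the morning treatment will spoil the afternoon one. Swapping the order in half the ganglia would only shrink the apparent molt effect.

**2. Would a healthy pyloric response prove recovery?**

No, because desensitized crab ganglia still speed up their pyloric rhythm. Whether lobsters desensitize is uncertain. He can find out by giving his strongest treatment twice, with the planned rinse between, and checking whether the gastric mill response itself returns in full.

**3. What should he do without that evidence?**

He should randomly allot six ganglia to each molt stage, apply peptide in hemolymph once, and compare groups using one rhythmic fraction per ganglion. In crabs, the marker is inferior cardiac neuron bursting that lasts a second or more, rather than strict alternation of gastric neurons. He should confirm that this marker suits lobsters.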